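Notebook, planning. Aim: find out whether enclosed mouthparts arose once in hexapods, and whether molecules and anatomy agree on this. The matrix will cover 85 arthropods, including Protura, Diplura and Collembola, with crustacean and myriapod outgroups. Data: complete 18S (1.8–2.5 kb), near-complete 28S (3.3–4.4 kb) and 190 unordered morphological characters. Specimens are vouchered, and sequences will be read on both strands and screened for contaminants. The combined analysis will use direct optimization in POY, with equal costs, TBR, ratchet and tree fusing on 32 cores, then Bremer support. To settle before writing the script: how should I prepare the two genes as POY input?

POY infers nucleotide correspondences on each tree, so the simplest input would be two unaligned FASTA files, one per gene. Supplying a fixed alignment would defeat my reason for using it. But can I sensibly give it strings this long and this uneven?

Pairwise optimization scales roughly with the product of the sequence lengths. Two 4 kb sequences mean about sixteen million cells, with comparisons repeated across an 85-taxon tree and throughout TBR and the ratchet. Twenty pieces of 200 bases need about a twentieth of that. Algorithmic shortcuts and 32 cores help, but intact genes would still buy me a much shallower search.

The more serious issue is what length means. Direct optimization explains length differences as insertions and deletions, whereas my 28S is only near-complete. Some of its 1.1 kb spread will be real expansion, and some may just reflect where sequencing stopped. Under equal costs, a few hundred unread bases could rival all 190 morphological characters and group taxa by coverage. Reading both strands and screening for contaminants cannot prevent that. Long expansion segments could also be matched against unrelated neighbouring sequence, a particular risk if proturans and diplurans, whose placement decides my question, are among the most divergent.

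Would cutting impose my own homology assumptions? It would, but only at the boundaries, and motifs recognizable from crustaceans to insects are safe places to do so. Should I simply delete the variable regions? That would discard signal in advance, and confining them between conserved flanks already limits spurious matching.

But what decides the alignment inside each piece? The tree does, and morphology helps choose that tree. Nucleotides could therefore shift to suit the anatomy, even under equal costs, hiding the very disagreement I want to test. I need homologies established independently wherever possible, and conserved base pairing supplies them while leaving POY the uncertain parts.

I will align both genes by secondary structure and load the confidently homologous positions as prealigned, with gaps retained and unread stretches coded as missing. Only ambiguous regions go in unaligned, each as its own fragment, with non-homologous helices kept apart. Morphology can still influence those, so I will also analyze the fixed sites alone and look for strong clades that vanish on combination.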